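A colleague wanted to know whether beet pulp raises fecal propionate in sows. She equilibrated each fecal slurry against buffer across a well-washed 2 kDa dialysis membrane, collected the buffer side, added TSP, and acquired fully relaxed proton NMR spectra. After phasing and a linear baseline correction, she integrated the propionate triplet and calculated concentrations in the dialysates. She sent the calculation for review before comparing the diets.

A hurried review would wrongly call these concentrations inflated and demand further baseline subtraction, which could shave area from real peaks.

That worry belongs to centrifuged fecal water and Bligh–Dyer extracts. Both can carry broad background at 1–5 ppm, probably from leftover macromolecules, which adds a different amount to each sample's integrals even when the lines are narrow. The remedy there is ultrafiltration, or local-minimum subtraction tuned against ultrafiltered aliquots.

Here, however, all the fecal material in the tubes has crossed a 2 kDa membrane. The macromolecules stayed with the slurry, just as they would have stayed on a 3 kDa filter. Her ordinary processing is appropriate, with the customary glance at an overlay to confirm flat, consistent baselines.

The calculation therefore stands. Propionate concentration equals the triplet area divided by the TSP area, multiplied by 9/3 for the proton counts, by the TSP concentration in the tube, and by the dilution factor. She should go ahead and compare the diets, keeping the same preparation for every sow.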